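How can a treatment work well and hardly change the score? Give a plant a virus resistance gene, and it may carry much less virus and yellow far less, while its leaves curl just as before. A combined severity scale, ruled by the curling, records little benefit.

Or take a neuron that prefers one direction of motion. Its inputs may differ in receptive field size, but flickering bars stimulate many at once, and the summed response conceals those differences. Both measurements blend components that needed to be seen individually.

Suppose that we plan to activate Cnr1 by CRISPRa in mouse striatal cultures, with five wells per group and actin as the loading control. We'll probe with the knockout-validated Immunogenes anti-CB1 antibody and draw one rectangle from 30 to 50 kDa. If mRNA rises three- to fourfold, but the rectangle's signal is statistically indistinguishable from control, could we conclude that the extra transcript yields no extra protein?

That rectangle is our severity scale, or our summing neuron. It encloses two bands, and the stronger could behave like the curling, dominating the measurement without responding. Imagine that the weaker supplies 15% of the signal and doubles. The total gains only 15%, which blot variability can easily swallow, and we would deny an increase that really occurred.

So we could not draw that conclusion. With this antibody, activation can raise the faint band near 45 kDa two- to fivefold while the dominant band near 33 kDa remains essentially constant. Why they differ is unknown, and a knockout establishes only that each depends on the gene. The evidence across labs is mixed, so test it yourself. Draw two rectangles, designate the upper as primary beforehand, and establish both linear ranges. Express each normalised band relative to its own controls, report both, and cross-check with a second antibody.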